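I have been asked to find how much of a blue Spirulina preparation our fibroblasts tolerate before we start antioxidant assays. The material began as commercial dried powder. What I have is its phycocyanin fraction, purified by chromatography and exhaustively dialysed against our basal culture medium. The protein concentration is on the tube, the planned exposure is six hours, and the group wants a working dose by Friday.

My concern with dried algae would be growth-medium residues, which can inflate toxicity when powder is homogenised directly. For a crude lysate, I would wash the biomass in isotonic medium before breaking it. This protein, however, has been purified and dialysed against our own medium, so salts and other small solutes from the powder are already gone. I can use an ordinary titration. I will expose the fibroblasts to serial dilutions for six hours beside a medium control, measure viability and choose a dose comfortably below any threshold of damage.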